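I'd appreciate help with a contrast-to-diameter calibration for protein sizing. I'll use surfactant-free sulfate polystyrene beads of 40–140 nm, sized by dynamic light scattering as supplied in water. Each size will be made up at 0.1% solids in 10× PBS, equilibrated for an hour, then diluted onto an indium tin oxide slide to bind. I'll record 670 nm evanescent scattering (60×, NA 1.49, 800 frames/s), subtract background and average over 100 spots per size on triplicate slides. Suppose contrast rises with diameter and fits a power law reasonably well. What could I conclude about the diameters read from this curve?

Let's follow one 40 nm bead. In the supplied water, its sulfate charges repel its neighbours, so light scattering sizes it as a single particle. It has no surfactant or polymer coat, and that repulsion is its only protection.

Now we put it in 10× PBS, with roughly 1.5 M salt. The screening length collapses to about a quarter of a nanometre, van der Waals attraction wins, and most collisions stick. At 0.1% solids we have roughly 3 × 10¹³ beads per millilitre, so our bead meets a partner within about ten milliseconds. A 140 nm bead, at roughly 7 × 10¹¹ per millilitre, lasts a few tenths of a second. We then wait an hour. Even if only one collision in a hundred stuck, few single beads would remain.

When we dilute onto the slide, our bead stays in its cluster, because lowering the salt rarely separates polystyrene surfaces already in contact. Large flocs may settle or be rejected by eye, but clusters below about 300 nm look like ordinary diffraction-limited spots. We would be assigning their contrast to the diameter of one bead measured in water.

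Would a good fit reassure us? Unfortunately it wouldn't, because cluster brightness can also vary smoothly with bead size. The smaller beads collide faster and fit more members into an unresolved spot, so we expect inflated contrasts and probably a flattened exponent.

We therefore couldn't trust diameters from this curve. It would be calibrated on aggregates and would most likely make proteins read too small, with the error worsened by extrapolating below 40 nm. We should dilute fresh beads in water or roughly millimolar salt, skip the hour in PBS, and confirm their size in that same liquid. If they need help binding, we can make the slide positively charged, then check for single-step landings and one narrow contrast peak per size.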